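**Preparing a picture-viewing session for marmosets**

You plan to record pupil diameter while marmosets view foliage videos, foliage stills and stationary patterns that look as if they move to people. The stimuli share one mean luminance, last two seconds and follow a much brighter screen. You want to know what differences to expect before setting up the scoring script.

**Likely fault.** Scripts commonly skip the first second and average the remainder, which misses any brief early response. Under these viewing conditions, human pupils keep dilating to movies and photographs, but constrict to motion illusions and then recover, diverging at roughly a third to half a second. Averaging the entire trial also conceals that dip. In marmosets this is a risk to check, since the shape and timing may differ.

**Check.** Subtract the mean diameter over the final 500 ms of fixation and plot pilot traces from onset. Use them to fix an early slope window, a late mean and a whole-trial mean. The human slope window, 400 to 650 ms, is only a starting point. A slope below zero shows constriction.

**Interpretation.** A dip would not establish that marmosets see the illusion, because its cause is unknown even in people. Interleave non-illusory rearrangements matched for luminance, contrast and spatial frequency, and attribute an equal dip to image properties.

**Action.** If nothing distinct appears early and the scores agree, keep your usual window. If an early effect fades or reverses, report both phases.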